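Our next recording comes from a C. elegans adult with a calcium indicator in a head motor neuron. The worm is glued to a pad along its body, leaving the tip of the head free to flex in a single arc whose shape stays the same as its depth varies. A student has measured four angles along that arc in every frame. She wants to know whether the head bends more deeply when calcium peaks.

Add up the four absolute angles in each frame, and average that total around the calcium peaks. Then compare it with averages from time-shifted traces, and repeat across animals. When would that total mislead you? In a freely crawling worm, undulation can rise while turning falls, and you have to separate them to see either change. But this worm is glued down, and its head makes one shape. All four angles grow and shrink together, so there is no second kind of bending to offset the first. The ordinary sum answers her question.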